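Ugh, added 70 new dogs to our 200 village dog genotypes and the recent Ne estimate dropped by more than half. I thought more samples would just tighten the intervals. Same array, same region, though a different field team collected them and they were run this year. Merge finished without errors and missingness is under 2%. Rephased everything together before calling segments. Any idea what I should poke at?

My bet is that the new team sampled littermates, packmates or some dogs you already had. A few such pairs add enough long IBD to drag recent Ne down. Run KING on all 270, drop one of each pair with kinship above 0.088 (above 0.354 suggests duplicates), and rerun, tightening to 0.044 if clusters remain.

If that doesn't fix it, compare sharing within and between batches, alongside a PCA. Widespread sharing among the new dogs suggests one tight village, so ask where they sampled and thin by location.

If sharing among the original 200 has changed, suspect processing. Check the map and allele coding, keep only SNPs well called in both batches, and rephase. Running those 200 alone from the new phasing should recover your old estimate.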